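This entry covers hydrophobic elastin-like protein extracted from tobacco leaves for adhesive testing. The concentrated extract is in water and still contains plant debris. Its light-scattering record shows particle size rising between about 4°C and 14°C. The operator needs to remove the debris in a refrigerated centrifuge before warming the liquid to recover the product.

Operators usually reach for a half-hour spin, but that can discard about a third of the product.

1. Start with 2 minutes at 4°C and 17,000 g. Aggregation has barely begun, so roughly four-fifths should remain suspended.
2. Compare longer spins by gel, calculating pellet product over total product with volume and dilution corrections. These expectations derive from one protein and need checking.
3. Extend only enough to clear debris, because losses increase with time.
4. Adjust timing before considering urea, because 4 M can stop warming from precipitating the product.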